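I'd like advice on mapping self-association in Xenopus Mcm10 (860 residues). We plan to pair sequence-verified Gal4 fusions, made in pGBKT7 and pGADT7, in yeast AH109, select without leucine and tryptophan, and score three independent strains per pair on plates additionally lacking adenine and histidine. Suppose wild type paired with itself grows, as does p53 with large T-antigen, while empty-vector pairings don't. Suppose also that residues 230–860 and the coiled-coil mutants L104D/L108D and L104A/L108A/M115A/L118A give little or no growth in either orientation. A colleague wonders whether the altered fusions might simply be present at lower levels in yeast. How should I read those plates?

Let's start with what makes a colony grow. Enough activation domain must be recruited to promoter-bound Gal4 to switch on both ADE2 and HIS3. That requires two fusions that are present, nuclear and associated. If Mcm10 did not self-associate, we would expect the wild-type pair to resemble the empty-vector pairs. It grows instead, so we have an interaction signal that autoactivation doesn't explain.

Now we can draw in your colleague's alternative, since missing protein would also give a blank plate, and neither plasmid selection nor the p53 control reports on mutant abundance. To explain everything, though, three different variants would have to fall below the growth threshold in both orientations. Two carry just two or four substitutions in 860 residues, in an N-terminal helix separate from the folded DNA-binding domains. The third removes that region while leaving those domains intact. Modest changes in abundance are plausible and could matter under stringent selection, but we have no particular reason to expect substantial losses across the whole set.

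Compare that with a lost interface. Positions 104, 108, 111, 115 and 118 would trace the hydrophobic stripe of a coiled coil, and we have altered four of them. Aspartates put charge into that stripe, alanines remove packing while remaining helix-friendly, and the truncation deletes it. One mechanism predicts all three results.

We should therefore read the plates as evidence that Mcm10 self-associates and that its N-terminal coiled coil is needed for a robust interaction. An anti-Myc blot for the pGBKT7 fusions and an anti-HA blot for the pGADT7 fusions would answer your colleague directly, and we would expect broadly comparable levels. Little or no growth means binding has dropped below this assay's threshold, so weak residual association remains possible.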